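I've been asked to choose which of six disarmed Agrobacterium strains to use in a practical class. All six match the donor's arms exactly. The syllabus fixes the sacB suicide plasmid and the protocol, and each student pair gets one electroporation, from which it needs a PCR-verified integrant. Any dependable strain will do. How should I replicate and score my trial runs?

Sequence divergence is the obvious concern, but the arms match throughout. I am still sending a donor that must integrate or vanish into several different hosts, and some Agrobacterium strains give no crossovers where others do. If I needed a deletion in one particular strain, that could defeat any amount of screening and send me to a replicating donor.

Here, though, I'm only asking which strain works under class conditions. One that gives no crossovers is rightly rejected, whatever the reason. I'll run the protocol unchanged on three independent cell preparations per strain, count verified integrants, keep the zeros as real results, and choose a strain that delivers comfortably every time.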